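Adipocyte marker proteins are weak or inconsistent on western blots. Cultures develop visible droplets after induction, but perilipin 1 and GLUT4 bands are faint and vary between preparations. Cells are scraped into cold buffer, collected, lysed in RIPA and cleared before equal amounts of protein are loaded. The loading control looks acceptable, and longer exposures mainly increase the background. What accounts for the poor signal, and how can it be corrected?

You are most likely discarding the adipocyte material during preparation, either with the fat when clearing the lysate or during collection. If collecting means spinning the scraped cells, adipocytes may pellet or float depending on the culture, and any that float or rupture are lost with the supernatant. The loading control looks fine because undifferentiated cells express it too.

1. Eliminate the collection step. Wash the attached cells gently, drain well and lyse directly on the dish, using about 150 to 200 µL per six-well plate well, with protease inhibitors.

2. Strengthen the extraction. Perilipin 1 coats droplets and can stay with the fat cake when cold RIPA lysates are cleared. Use 2% SDS in 50 mM Tris, sonicate and hold at 37°C for 15 to 30 minutes with occasional vortexing. Spin at 12,000 × g for 10 minutes at room temperature and take the liquid beneath the fat.

3. Avoid boiling, which aggregates GLUT4. Warm samples in reducing sample buffer at 37°C for 30 minutes instead. Signal stuck at the top of the gel suggests aggregation.

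4. Remove residual lipid with a second spin, because it can inflate BCA readings. Load 20 to 30 µg and normalize to a total protein stain.

5. Check how much of the culture has differentiated. Droplets can be conspicuous in a minority of cells, and GLUT4 appears late. Aim for at least 70% droplet-bearing cells and a fixed harvest day, typically days 8 to 12 for mouse lines.

The quickest test is to process matched wells by your current method and by direct SDS lysis, running each boiled and unboiled beside an adipose tissue lysate and undifferentiated cells. After the collection spin, check both pellet and surface under the microscope to see where your adipocytes go. Also extract any floating material you normally discard in SDS buffer, since perilipin there confirms the loss.

If only the tissue gives strong bands, check Plin1 and Slc2a4 by qPCR and improve differentiation with earlier-passage cells or 1 µM rosiglitazone during induction. If the tissue is faint too, check transfer and try different antibodies.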